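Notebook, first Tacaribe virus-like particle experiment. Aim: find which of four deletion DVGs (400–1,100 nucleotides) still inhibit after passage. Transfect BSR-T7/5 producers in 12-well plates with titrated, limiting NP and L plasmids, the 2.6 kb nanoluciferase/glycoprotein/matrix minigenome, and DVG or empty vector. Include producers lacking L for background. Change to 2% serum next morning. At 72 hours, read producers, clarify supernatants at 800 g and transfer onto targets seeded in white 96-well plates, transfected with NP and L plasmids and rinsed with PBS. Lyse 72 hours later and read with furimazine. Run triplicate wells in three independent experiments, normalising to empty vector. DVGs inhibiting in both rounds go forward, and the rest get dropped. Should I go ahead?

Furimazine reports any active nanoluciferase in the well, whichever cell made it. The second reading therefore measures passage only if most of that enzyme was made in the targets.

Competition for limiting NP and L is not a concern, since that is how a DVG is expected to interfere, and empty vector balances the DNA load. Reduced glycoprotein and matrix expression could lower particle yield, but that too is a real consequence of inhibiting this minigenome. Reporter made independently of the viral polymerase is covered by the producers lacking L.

Enzyme carried in the medium should be largely removed by ordinary washing before lysis.

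Since a negative second round eliminates a candidate, could a working DVG look inactive there? Interference by competition requires something to be scarce. NP and L were titrated to ensure that in producers, but no such titration is described for the targets, and a small well easily receives much more plasmid per cell. With ample NP and L, both DVG and minigenome could replicate freely. Three days of amplification could also bring unequal deliveries of minigenome to a similar plateau. The wells would be bright and reproducible, with ratios near one, and neither the empty vector nor the producers lacking L would show that inhibition had been hidden. The extent of any masking is unknown, but it could discard the very DVGs being sought.

The experiment should not run as written. Make untransfected targets the primary readout, with a parallel supplemented set receiving the same supernatants, and normalise each set to its own empty vector. Before dropping anything, check that the untransfected control signal is well above the no-L background and decreases with supernatant dilution. Advance DVGs that inhibit in producers and untransfected targets, even if helpers erase the effect.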